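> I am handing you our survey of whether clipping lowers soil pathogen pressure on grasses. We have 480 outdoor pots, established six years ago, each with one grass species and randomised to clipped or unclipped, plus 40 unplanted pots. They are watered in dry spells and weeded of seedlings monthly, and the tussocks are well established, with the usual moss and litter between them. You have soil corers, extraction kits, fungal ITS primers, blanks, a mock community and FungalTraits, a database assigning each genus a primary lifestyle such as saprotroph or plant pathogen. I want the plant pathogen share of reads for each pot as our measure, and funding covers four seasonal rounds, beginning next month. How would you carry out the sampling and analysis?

Suppose the clipped pots come back with a different pathogen share. I would want to know whether that could happen with no change in what attacks the grass.

Pot position and starting soil are covered by randomisation. Weeding keeps other flowering plants from becoming important hosts, and your blanks and mock community should expose contamination and gross amplification bias. Those need nothing further.

The moss and litter are harder to dismiss. Six years of clipping has probably let more light reach the surface and changed how much dead material collects there, so both may differ by treatment. FungalTraits labels whole genera, and its plant pathogens include fungi that can live on mosses or dead leaves. An ordinary core could therefore give a convincing, seasonally repeatable clipping effect that reflects ground cover. The unplanted pots cannot resolve this, because they have no clipping contrast under a grass canopy. Fewer saprotrophs would also raise the pathogen share without adding a single pathogen. I don't know how large these effects are here, but either could change your conclusion, and soil reads alone would not reveal it.

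I would take several small cores at fixed distances from the tussock base, lift off moss and litter, and pool a fixed depth per pot, using fresh positions each season and mixing treatments across extraction batches. Since surface fungi also wash downwards, in the first round I would separately sequence moss, litter and washed grass roots from about forty pots, balanced across treatments and species. That would show where the variants driving any difference are concentrated. I would also run total fungal qPCR on the soil extracts to check whether their amount changes along with their share.

The analysis would model pathogen share against clipping, grass species and season, allowing for overdispersion and repeated sampling of each pot. Start next month on that basis, and treat a decline as evidence of lower pressure only if it involves pathogens found in grass roots and persists per gram of soil. Otherwise, report it as a change in fungal composition.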